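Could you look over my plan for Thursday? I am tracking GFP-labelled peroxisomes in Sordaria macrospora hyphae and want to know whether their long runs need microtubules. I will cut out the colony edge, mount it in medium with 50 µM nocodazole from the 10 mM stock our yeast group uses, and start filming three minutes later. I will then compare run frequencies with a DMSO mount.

Find the dose first, because surviving bundles could keep carrying peroxisomes. In the related Podospora anserina, immediate depolymerization takes about 350 µM, and bundles survive even 175 µM. Make a 33 mM stock in DMSO, since yours would add 3.5% solvent at 350 µM. Mount fluorescent-tubulin Sordaria in roughly twofold steps from 30 to 350 µM, with matched DMSO controls, and use the lowest dose that clears bundles within your three minutes. The evidence is thin and results vary between labs, so let your own tubulin images decide.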